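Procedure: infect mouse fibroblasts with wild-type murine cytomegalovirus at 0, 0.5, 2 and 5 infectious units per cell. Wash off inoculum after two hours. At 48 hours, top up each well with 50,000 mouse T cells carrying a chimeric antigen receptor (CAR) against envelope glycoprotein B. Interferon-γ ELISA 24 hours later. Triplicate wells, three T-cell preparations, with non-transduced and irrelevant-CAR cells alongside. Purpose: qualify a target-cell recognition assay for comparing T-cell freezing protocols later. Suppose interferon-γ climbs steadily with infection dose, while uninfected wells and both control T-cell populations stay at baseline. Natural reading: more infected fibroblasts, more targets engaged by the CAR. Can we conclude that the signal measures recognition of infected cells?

Baseline signal from non-transduced and irrelevant-CAR cells would argue against activation by viral cytokines or endogenous T-cell receptors alone. Quiet uninfected wells would exclude tonic signalling and fibroblast cross-reactivity. So I would accept that the response needs both this CAR and infection, and very probably glycoprotein B. Viral downregulation of MHC doesn't worry me, since a CAR doesn't need it.

What rises with dose, though? With Poisson infection, 0.5, 2 and 5 units per cell initially infect about 39%, 86% and 99% of cells, and spread should narrow those gaps by 48 hours. A steady climb therefore need not reflect more infected cells. It could reflect more antigen per cell, or more antigen elsewhere in the well.

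The inoculum is washed off at two hours, but this virus replicates, and the T cells are added by topping up. They therefore enter medium holding 46 hours of released material, including progeny virions and debris bearing glycoprotein B. Multivalent particles can cross-link a CAR, particularly once settled on plastic or cells, and their abundance should also rise with dose.

Would any control distinguish that from recognition of an infected cell? Uninfected wells contain no virions, and neither control T-cell population has the receptor to respond to them. Both explanations predict the whole pattern. Infected fibroblasts may well supply most of the stimulus, but this design can't show it. That matters for the freezing comparison, since damage to cell engagement might be obscured by a response to free particles.

I can't yet conclude that the signal measures recognition of infected cells. I would wash the monolayers and replace the medium just before adding T cells. Because virus release continues during coculture, I would also give CAR T cells alone the cell-free, virion-containing medium collected at 72 hours from parallel washed wells. If that medium elicits little interferon-γ while the washed monolayers retain their response, I would accept the assay for comparing freezing protocols.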